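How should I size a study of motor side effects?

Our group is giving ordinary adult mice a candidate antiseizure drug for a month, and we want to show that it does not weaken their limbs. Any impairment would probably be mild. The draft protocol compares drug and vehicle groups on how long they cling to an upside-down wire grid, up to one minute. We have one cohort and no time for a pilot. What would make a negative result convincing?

Schedule a thin-rod hang alongside the grid, and film both with paws and tail in view. Grids let mildly impaired mice last the minute by parking in one spot, anchored by hooked hind feet and a curled tail. Equal times would therefore leave room for considerable weakness at any sample size. Score both anchoring habits and the seconds spent moving.

For the second test, suspend about 90 cm of 3 mm metal rod between two posts, some 60 cm over padding. Release the mouse once it has gripped. To get anywhere, it must haul up its hindquarters and travel, so note both actions as well as fall time. Give three trials capped at 60 seconds, and credit arrival at a post as a success, however quick.

Keep the trials separate in the analysis, since vehicle mice may improve while affected mice do not. Allow for unequal variances, and censor successes if there are many.

This approach rests on a single genetic model, so confirm that most of your vehicle mice master the rod. A drug that disturbs coordination could also cause falls without reducing muscle force.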